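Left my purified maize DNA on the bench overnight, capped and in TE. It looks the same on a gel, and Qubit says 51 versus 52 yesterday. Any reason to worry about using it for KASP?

No, go ahead and use it. Purified DNA in TE is stable overnight at room temperature, because the buffer holds the pH steady and the EDTA inhibits nucleases. The difference between 51 and 52 is within normal Qubit variation, and the unchanged gel shows no sign of degradation. KASP also uses very short amplicons, so it would tolerate some fragmentation anyway.

Give the tube a flick and a quick spin to collect any condensation, then dilute to your usual working concentration. Use water or 10 mM Tris for that, since too much EDTA ties up the magnesium in the reaction. Run it with your normal controls, and keep the stock at 4 °C for the next few weeks or at −20 °C for longer.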